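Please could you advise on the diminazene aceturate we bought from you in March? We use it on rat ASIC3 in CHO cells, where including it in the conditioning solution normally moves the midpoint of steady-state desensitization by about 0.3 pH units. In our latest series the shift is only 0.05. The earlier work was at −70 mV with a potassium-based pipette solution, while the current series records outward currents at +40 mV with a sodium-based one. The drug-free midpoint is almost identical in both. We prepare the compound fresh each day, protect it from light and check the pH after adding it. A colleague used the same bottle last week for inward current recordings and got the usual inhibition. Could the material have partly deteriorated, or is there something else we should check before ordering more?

Deterioration is unlikely, since the bottle worked last week. The likelier cause is recording at +40 mV. Diminazene is a positively charged pore blocker, so depolarization and outward current should weaken its binding without affecting your drug-free midpoint. Amiloride's shift nearly vanishes at positive voltage, probably because it hinders desensitization from inside the pore. The same is plausible but unproven for diminazene.

Before reordering, I suggest these checks:

1. Measure the shift at −70 and +40 mV using your sodium-based internal, matched calcium and one drug preparation. Recovery at −70 mV clears the compound. Other gating effects may persist at +40 mV, so test each separately.
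2. If the shift stays small, repeat at −70 mV with the potassium internal to test for an ion effect.
3. If that also fails, check your dilution and compare a fresh lot.

If you need outward currents, try conditioning at −70 mV and stepping to +40 mV just for the acid test, with matching drug-free controls.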